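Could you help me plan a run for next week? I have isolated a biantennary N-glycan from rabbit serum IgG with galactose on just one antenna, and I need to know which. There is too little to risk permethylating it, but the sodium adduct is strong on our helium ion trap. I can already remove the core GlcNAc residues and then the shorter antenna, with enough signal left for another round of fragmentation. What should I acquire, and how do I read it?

Plan on two acquisitions, each starting from the intact glycan. Keep your present route for the first. For the second, take off the shorter antenna before the core. Both should end at the C ion containing the branching mannose and the galactosylated antenna. Fragment it at 30–40% normalized collision energy, and label each file with its final cleavage.

Read the intensities for losses of 60, 90 and 120 Da. Galactose on the 6-arm should give approximately 4:6:1 by your present route and 5:3.5:1 by the second. That change is your best confirmation. Galactose on the 3-arm should make the 90 Da loss at least five times as strong as either of the others.

Please don't decide from the highest peak. Cleaving the 3-arm last about doubles the 90-to-60 ratio of a 1→6 linkage, so your current route can make a clean 6-arm isomer resemble the other isomer or a blend. A blend becomes plausible when that ratio exceeds about 1.75 on your route, or 0.9 on the second, without fivefold dominance.

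Book time for a known standard as well, since these values are only lightly validated. They cannot rule out a small amount of the other isomer.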